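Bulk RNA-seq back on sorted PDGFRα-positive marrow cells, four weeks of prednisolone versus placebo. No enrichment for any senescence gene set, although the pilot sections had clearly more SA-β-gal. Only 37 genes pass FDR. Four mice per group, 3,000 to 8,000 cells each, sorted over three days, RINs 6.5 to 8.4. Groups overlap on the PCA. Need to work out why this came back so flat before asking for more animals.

My first suspicion is that the blue cells never reached the sequencer. Prednisolone increases marrow fat, and adipocytes can carry SA-β-gal in a thin rim easily mistaken for stroma. Digestion and sorting lose most of them, so both results could be right. Whether they carry the signal after steroids needs checking. Tight gating also loses large cells, flushing leaves endosteal cells behind, and macrophages and osteoclasts stain without being senescent.

Alternatively, a small senescent fraction was diluted in a noisy, underpowered comparison. PDGFRα captures a broad population, and if senescent cells rose from 2% to 10%, a gene induced fivefold in them would rise only about 1.3-fold overall. Four low-input samples per group could easily miss that. The fix would be a per-cell readout or enrichment before sequencing.

Next comes technical variation, which I can check today. I'll colour the PCA by sort day, RIN, cell number and library complexity, and look for haematopoietic contamination using Ptprc and haemoglobin genes. If treatments were spread across days, I'll add day to the DESeq2 model, then run GSEA on all genes ranked by Wald statistic, using SenMayo and p53 targets. If day and treatment coincide, no correction can separate them.

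I'll also check Fkbp5, Tsc22d3 and Zbtb16. If those are flat, and body or adrenal weights were unchanged, I should suspect drug delivery. If they're up, the drug reached the cells, but glucocorticoids suppress much of the inflammatory SASP that dominates these gene sets. Cdkn1a, Cdkn2a and Lmnb1 deserve a separate look, remembering that steroids induce Cdkn1a directly.

The quickest deciding experiment is to co-stain spare pilot sections for SA-β-gal, perilipin and PDGFRα, with p21, lamin B1, F4/80 and TRAP on neighbouring sections. I'll score cell numbers and percentage positive separately for adipocytes and stroma, since more fat alone could mean more blue cells. If the signal is adipocytic or myeloid, more stromal sequencing won't help. If it's stromal, I'll use that frequency to size the repeat, probably six to eight mice per group, with crushed, digested bone, generous gates, balanced sort days and collection straight into lysis buffer. If positives are only a few percent, I'll make histology the main endpoint.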